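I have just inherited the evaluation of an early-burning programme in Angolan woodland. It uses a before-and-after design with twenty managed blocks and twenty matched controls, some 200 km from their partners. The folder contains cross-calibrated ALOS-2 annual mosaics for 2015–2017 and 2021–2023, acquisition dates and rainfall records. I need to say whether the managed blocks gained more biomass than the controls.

My controls often occupy different satellite paths, so acquisition offsets will not cancel. Rainfall adjustment may miss them, probably partly because the provider already altered the strips.

I will first map annual percentage change regionally for all nine before–after pairs. Using overlapping windows four paths wide, I will group pixels by elapsed days and compare quartiles and wooded fractions exceeding the overall median. Groups beyond the local 10th–90th percentiles get flagged, and areas flagged in most windows lose that pair. Each year's remaining pair count becomes its composite weight. Only then will I compare blocks.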